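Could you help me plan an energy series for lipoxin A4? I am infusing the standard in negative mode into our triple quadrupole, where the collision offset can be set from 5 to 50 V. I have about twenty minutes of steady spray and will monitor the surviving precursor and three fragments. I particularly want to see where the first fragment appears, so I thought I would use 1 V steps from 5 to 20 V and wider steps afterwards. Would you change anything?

A curve that skipped your lowest settings could miss the very onset you want. Thinning out the low end makes sense on a Q Exactive HF, where lipid mediator spectra are often unchanged below a normalized collision energy of about 18. You are setting a voltage on a triple quadrupole, however, and that boundary does not carry over. Your spacing is appropriate.

1. Let the spray stabilize, and hold the source conditions and collision gas pressure constant.
2. Step from 5 to 20 V in 1 V increments, then continue to 50 V in 3 V increments. Record several readings of all four channels at every setting.
3. Repeat an early setting at the end to check for drift.
4. Plot each ion's share of the summed monitored signal against voltage, keeping the low points.
5. Report the onset as the interval in which the first fragment rises clearly above background under your conditions.

If you later build an assay, give each transition the voltage at which its absolute signal is strongest.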